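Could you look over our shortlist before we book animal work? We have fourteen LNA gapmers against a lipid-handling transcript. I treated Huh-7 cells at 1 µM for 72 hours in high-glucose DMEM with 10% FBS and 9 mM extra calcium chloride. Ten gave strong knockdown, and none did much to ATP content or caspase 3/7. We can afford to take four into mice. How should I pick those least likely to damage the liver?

I would not choose from these data yet. Knockdown shows that the oligos got in, but Huh-7 cells making ATP from glucose can tolerate mitochondrial injury and barely react to a gapmer that harms mice. Here is my plan.

1. Change the sugar to force oxidative phosphorylation. Mix 43.55 mL glucose-free DMEM, 5 mL FBS, 0.5 mL of 1 M galactose and 0.45 mL of 1 M CaCl₂, leaving 0.5 mL for oligo.
2. Titrate your ten active compounds to about 3 µM in this medium and its glucose counterpart. Add known hepatotoxic and tolerated controls.
3. Sample viability and caspases across days two to five, keeping the times that best distinguish the controls.
4. Express each blank-corrected reading relative to untreated cells in the identical medium.
5. Discard the run if the controls overlap or untreated galactose cells deteriorate. Otherwise, advance the four that give the least death and caspase activation in galactose.

Predictive accuracy has not been established, so include any older compounds with known mouse outcomes to see how far you can trust the ranking.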